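Seeing ethidium enter stimulated cells, a hurried observer may announce that the P2X7 receptor has opened its large pore. Yet some cells take up this small dye while shutting out the larger TO-PRO-3, which that pore should also pass. How the ethidium gets in is unknown.

An equally hurried modeller may accept automatically generated parameters for urea because the calculated cohesive energy looks right. But that number can stay plausible even after the simulated crystal has lost its order, probably through overly strong charges. Each observer has picked a test that both successes and failures can pass.

**Exercise**

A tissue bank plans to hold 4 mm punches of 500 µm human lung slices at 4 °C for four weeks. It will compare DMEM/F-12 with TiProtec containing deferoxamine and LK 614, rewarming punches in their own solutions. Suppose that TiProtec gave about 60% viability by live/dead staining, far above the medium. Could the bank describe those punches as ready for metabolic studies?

**Solution**

The proposed label promises more than the test examines, and failures in the unexamined part will be counted as successes. Membrane integrity, like ethidium entry or cohesive energy, is compatible with either outcome. Metabolic activity, like passage of the larger dye or persistent order, tells them apart. The bank could claim better membrane preservation, but might be distributing nearly inactive tissue.

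Knowledge of this particular system makes that likely. With these iron chelators, four-week slices retain around a tenth of fresh activity, against around half in TiProtec without them, although the two stain alike. The chelators may withhold iron needed for recovery.

The bank should omit both for storage of three to four weeks, and validate by function. Add a chelator-free TiProtec group, and measure each donor's baseline after an overnight rest. On day 28, rewarm for three hours at 37 °C, then assay triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. Put the percentage of activity retained on the label.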